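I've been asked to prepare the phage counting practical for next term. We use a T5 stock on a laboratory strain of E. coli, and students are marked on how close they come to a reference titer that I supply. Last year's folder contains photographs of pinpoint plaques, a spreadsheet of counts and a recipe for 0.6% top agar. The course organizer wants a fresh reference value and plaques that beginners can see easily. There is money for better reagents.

Pinpoint plaques in 0.6% agar make me doubt the old counts. An overlay that firm can understate titer severalfold. Spending the money on agarose could disappoint, too: at an equally low percentage, its plaques can be half the width of agar's or less, with lower counts.

I'll start from 3 g of plain agar per liter of broth, on a 1.5% base. The evidence for that choice is narrow, so I need to see the count level off with our stock. One dilution series goes into 0.2%, 0.3% and 0.5% agar, in duplicate, repeated independently for three runs in all. Host density, incubation and the 10 mL overlay stay fixed.

I'll divide plaques by the product of milliliters plated and dilution, then compare logs. If 0.2% adds nothing over 0.3%, I've reached the best recovery these conditions offer. I'd then give the class 0.3%, provided plaques stay separate, since 0.2% sets slowly. My reference must use exactly the students' recipe, or I'll be marking them on a difference between gels.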